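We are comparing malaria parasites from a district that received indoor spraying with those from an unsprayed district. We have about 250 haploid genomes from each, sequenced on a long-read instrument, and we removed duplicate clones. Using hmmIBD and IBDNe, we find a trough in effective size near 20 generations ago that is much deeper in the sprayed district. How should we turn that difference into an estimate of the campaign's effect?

First find out whether your two samples contain different amounts of close family. Segments inherited from an ancestor less than 1.5 generations back can deepen a trough at that position, however good the sequencing and calling. Dropping clones leaves siblings in place.

1. Keep the minimum length near 2 cM. Moving to 4 cM preserves siblings' long segments while weakening older estimates.

2. Within each district, express every pair's summed sharing as a fraction of the genetic map. Siblings often fall between a quarter and a half. Rerun after pruning at several thresholds extending through that range.

3. Calibrate this unvalidated shortcut by simulating a smooth history matched to each sample. Saved genealogies let you delete the youngest segments directly, which usually shrinks the trough greatly. Compare that with pruning, which can inflate recent estimates if overdone.

Field data lack those segment ages, and findings differ among labs, so use the simulations to test whether the explanation holds on your platform. Compare broad trends, and attribute the trough to spraying only with independent support.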